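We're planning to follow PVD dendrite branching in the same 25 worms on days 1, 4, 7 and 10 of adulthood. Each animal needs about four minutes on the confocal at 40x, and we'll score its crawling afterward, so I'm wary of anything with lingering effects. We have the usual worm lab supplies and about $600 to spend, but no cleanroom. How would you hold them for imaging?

I'd use 10% agarose pads in M9 with about 0.5 µL of 0.1 µm polystyrene beads (2.5% w/v) under a #1.5 coverslip. They hold by friction, so there's no drug to wear off, and the beads fit easily within your budget.

Mount worms singly, then flood with M9 and lift the coverslip without sliding. Keep each on its own plate and score crawling after a fixed hour, alongside unmounted siblings. Start with about 40 to finish with 25.

Practice on day-10 adults first, since they're fragile and squeezing can damage dendrites. If they suffer, drop to 5% agarose. Alternatively, 30% Pluronic F127 releases with cool buffer, but adults push through it unless flattened to about half their diameter with 30 µm spacer beads. They generally tolerate this for a few minutes, but results can vary, so check stillness, dendrites and crawling in your practice animals. A ready-made microfluidic trap is worth pricing if this becomes routine.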